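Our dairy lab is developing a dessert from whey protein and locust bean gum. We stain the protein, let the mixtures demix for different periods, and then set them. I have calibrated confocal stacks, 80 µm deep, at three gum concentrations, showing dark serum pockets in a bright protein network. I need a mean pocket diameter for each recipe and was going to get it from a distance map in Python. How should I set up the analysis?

Count any isolated protein droplets inside the pockets as serum before you calculate diameters. Such droplets can become trapped as a mixture coarsens, and a distance map measures to the nearest protein, whether wall or droplet. A 4 µm droplet centred in a 60 µm spherical pocket cuts the largest inscribed diameter to (60 − 4)/2 = 28 µm. If only one recipe traps droplets, it will seem finer than it is. Adjusting the threshold cannot help, because the droplets really are protein.

1. Look inside the pockets at all depths in every recipe, particularly after long demixing. If none contains protein, no filling is needed.
2. Compensate for fading with depth, segment, and save this mask for phase fractions.
3. Apply `scipy.ndimage.label` to the whole 3D protein mask and find components entirely surrounded by serum. Single slices mislead because connected strands look detached in section. Inspect anything touching the image border yourself.
4. Duplicate the mask, turn confirmed droplets into serum, and note their volume fraction.
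5. Analyse both versions of every stack using the true voxel spacing. Report mean local thickness as your volume-weighted mean diameter. Doubling the distance map's maximum gives only the largest inscribed diameter.
6. Measure pockets by hand from wall to wall, passing over droplets. This check matters because the correction is reasoned from geometry and is unproven for your dessert. Include stacks without droplets to learn how the methods normally differ. Where droplets and walls are inseparable, use the hand measurements and label them.
7. If pockets outgrow your 80 µm depth, collect deeper stacks or use in-plane widths for all recipes.

Finally, graph diameter against demixing time before and after correction. Any recipe difference that vanishes was due to the pockets' contents.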